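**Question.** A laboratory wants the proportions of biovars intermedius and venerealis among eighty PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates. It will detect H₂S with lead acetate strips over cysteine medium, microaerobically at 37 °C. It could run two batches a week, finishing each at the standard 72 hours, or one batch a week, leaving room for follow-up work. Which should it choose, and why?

**Model answer.** The faster scheme gives each unfamiliar specimen one chance to respond, and treats silence as a result. Under any such rule, those with a long lag are pooled with those lacking the capacity, which therefore looks rarer than it is. The ion channel polycystin-2 illustrates this: frog eggs given its RNA show no current at the conventional few days, although they do after a week.

Here the capacity is H₂S production, which defines intermedius. Every late producer would be transferred to the venerealis total, and testing more isolates would not remove the bias.

The laboratory should choose weekly batches, because a 72-hour negative does not establish venerealis. Roughly 20% of intermedius isolates are negative at that point. It should keep cultures sealed, include an uninoculated control, and read at both 72 hours and five days, accepting blackening at either. The second reading recovers most missed producers but not all, so remaining negatives need L-cysteine transporter PCR. A 310 bp product indicates venerealis. A 714 bp product counts as intermedius despite the white strip, with both results reported.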